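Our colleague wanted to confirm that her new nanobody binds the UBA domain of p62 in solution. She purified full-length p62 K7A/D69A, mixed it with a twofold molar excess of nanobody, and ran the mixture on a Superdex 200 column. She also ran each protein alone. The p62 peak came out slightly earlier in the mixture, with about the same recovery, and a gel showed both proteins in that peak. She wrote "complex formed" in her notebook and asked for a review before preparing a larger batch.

Traces like these arise because larger particles enter fewer pores in the resin and leave the column sooner. A nanobody adds about 13 kDa, so binding usually moves its partner a little earlier.

That expectation can fail with wild-type p62, which polymerizes through its N-terminal PB1 domain. A nanobody against the distant UBA domain can break up those oligomers, and the loss of assembly far outweighs the added mass. The complex then elutes much later, near an assembly-defective mutant. The evidence for this is limited to one nanobody, so binders have to be checked individually on wild-type protein.

Her construct, however, is K7A/D69A. Those substitutions already disable PB1 polymerization, so there are no PB1 polymers for the nanobody to take apart. The ordinary reading applies. An earlier peak containing both proteins, at a position where the nanobody alone does not elute, shows complex formation.

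Her conclusion stands. She should scale up at the same ratio, pool the shifted peak, and leave out the later peak of free nanobody.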